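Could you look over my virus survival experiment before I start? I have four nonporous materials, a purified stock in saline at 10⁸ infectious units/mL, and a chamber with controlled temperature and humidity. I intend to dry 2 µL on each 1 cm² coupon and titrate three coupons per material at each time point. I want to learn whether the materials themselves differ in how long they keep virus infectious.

Putting identical drops on everything is customary, but it gives unequal inocula wherever the drops spread differently. Survival depends strongly on infectious units per wetted area, so a material that makes liquid bead can seem protective through geometry alone.

Start by measuring each material's drop footprint from scaled photographs. Calculate density as concentration × volume / wetted area, ignoring the coupon's size. Your dose of 2 × 10⁵ units would give 80,000 units/mm² on 2.5 mm², but only about 17,000 on 12 mm².

Choose one density that starts every material several logs above detection. Ideally, spread the same dose and volume over the same marked area. If the liquid retracts or escapes, set each concentration to target density × footprint / drop volume instead, and report the unequal doses and drying times. Add a tenfold lower density on every material.

Sample until titers are undetectable, then plot log survival time against log density. One shared curve suggests that density explains your ranking, whereas separation at equal density points to the materials.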